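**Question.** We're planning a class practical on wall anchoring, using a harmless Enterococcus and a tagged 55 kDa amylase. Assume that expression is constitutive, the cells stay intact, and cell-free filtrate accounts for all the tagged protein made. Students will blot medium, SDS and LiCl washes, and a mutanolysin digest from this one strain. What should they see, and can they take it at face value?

**Best answer.** Assigning location by fraction can credit a structure with its neighbour's signal. Microscopists probably do this when upper membrane intrudes into their image of a cell's bottom membrane. In wall digests, tightly stuck protein can masquerade as covalently anchored, even without sortase.

But there has to be some protein on or beside the wall to misassign, and all of yours is in the filtrate.

Expect a band in the medium and essentially empty wash and digest lanes. Have the students load equal cell equivalents, and let them conclude that the amylase is secreted and not wall-anchored. Your single strain is enough.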